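# Chimeric contigs can survive the DQer

When you check a BAC fingerprint map built in FPC, don't assume that the DQer has removed contigs rich in questionable (Q) clones. In heterozygous grapevine mapped with capillary fingerprints, chimeras joining different chromosomes can survive DQing. Those confirmed by both markers and sequence mostly retain about 20% or more Q clones, at least twice the average. They form during the initial build and first DQing steps, and most stay joined when rebuilt at 1e-60. Auditing only weak end-merges would miss them, and trusting a stricter rebuild would pass most of them.

Such joins can survive because the DQer only retries contigs at stricter cutoffs, which clones with strong band sharing still meet. One possible explanation for the many Q clones is that repeats or duplications pull unrelated clones together. Alternatively, large contigs mixing two haplotypes may collect Q clones whether or not they are chimeric, and contigs with marker conflicts tend to be large.

Results differ between labs, so check whether Q fraction (Q clones divided by total clones) predicts chimerism in your own map. Using existing markers or BAC end sequences, compare chimera rates in contigs with at least 20% Q clones and in low-Q contigs of similar size and anchor count. A handful of chimeras will not settle it. Also look up each false join in the pre-merge build to learn which stage needs auditing.

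Let independent anchors decide. Align repeat-masked end sequences to a reference (90% identity over 80% of length, fewer than 5 hits). Count a clone only if both ends match under 300 kbp apart in consistent orientation. Call a contig chimeric when at least two clones anchor to one chromosome and at least two others to another. One discordant clone is not enough. If rebuilding at 1e-60 fails to separate a confirmed chimera, split it manually by its anchors and check that each piece maps to one region.

This rule cannot detect false joins within a chromosome. Don't assume that the high Q fractions or early origin carry over to those joins, to inbred genomes, to agarose fingerprints or to other cutoffs.

Keep a Q-rich contig joined when anchors along its whole length map to one continuous region, though its clone order may still be wrong. Undoing an end-merge is right when the anchors switch chromosome exactly at that merge.

If your high-Q contigs are clearly more often chimeric, try ranking by Q fraction first to order your inspections. Otherwise, screen broadly with anchors. Either way, split on anchor evidence, never on Q fraction alone.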